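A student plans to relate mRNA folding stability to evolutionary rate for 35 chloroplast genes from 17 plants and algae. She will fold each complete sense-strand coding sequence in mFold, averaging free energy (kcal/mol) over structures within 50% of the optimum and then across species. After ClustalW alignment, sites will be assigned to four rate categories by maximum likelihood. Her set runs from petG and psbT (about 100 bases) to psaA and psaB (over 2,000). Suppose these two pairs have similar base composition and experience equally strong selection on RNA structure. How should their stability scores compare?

mFold adds up stacking and loop energies across the whole molecule, so at similar base composition, free energy grows more negative roughly in proportion to length. That would matter little for genes of similar size, but these differ about twentyfold, and averaging over structures or species does not remove the difference.

Despite equal selection, psaA and psaB will therefore appear at least twenty or so times more stable, very roughly −500 to −600 kcal/mol against −15 to −25 for petG and psbT. Before relating stability to evolutionary rate, she should regress out length or, better, score each gene against shuffled sequences of the same length and composition.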